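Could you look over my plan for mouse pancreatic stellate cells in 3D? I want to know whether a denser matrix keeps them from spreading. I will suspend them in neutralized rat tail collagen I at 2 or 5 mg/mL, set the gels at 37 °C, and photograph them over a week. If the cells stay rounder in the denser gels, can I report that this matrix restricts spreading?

Cells enter a gel round because they have just been detached, and they lengthen as they grip the surrounding fibers and push out processes. Your photographs record how far that has gone.

Shape becomes misleading when setting the gel injures the cells. This happens to mouse and human pancreatic stellate cells in gelatin methacryloyl cured with the photoinitiator LAP and 405 nm light. That combination halts division and kills cells, so a dead cell can pass for a confined one. Those cultures call for pretreatment with the antioxidant N-acetylcysteine.

Your collagen assembles through neutralization and warming. The cells never meet an illuminated photoinitiator, so they need no such protection.

Keep the collagen on ice, neutralize it before adding cells, and use the same cell density and gel volume at both concentrations. Image at matched depths away from the plastic, measure circularity and process length, and average within each gel. If cells are consistently rounder at 5 mg/mL, report that the denser collagen restricts their spreading.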